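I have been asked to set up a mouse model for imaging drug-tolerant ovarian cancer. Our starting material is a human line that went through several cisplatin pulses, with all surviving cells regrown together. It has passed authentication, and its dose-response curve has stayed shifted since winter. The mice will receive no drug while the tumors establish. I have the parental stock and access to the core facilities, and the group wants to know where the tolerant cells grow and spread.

A selected culture can keep its trait for months while still holding many parental-like cells, and those cells can generate nearly all its tumors and metastases. Our dose-response curve describes the pool, and authentication only identifies the line. What I most need is the selected cells' share going in and their share of each lesion coming out.

First, I will look for an inherited marker by comparing both cultures for DNA content and copy number. I will sort distinct peaks before profiling them, because bulk DNA averages the populations. If nothing separates them, I can barcode characterized clones.

Second, I will count the populations in the very batch we inject. Assuming ploidy separates them, each gets a DNA index, which is its G1 peak position divided by that of diploid human lymphocytes. A near-tetraploid G1 peak could sit on the parental G2/M peak, so I will exclude doublets and look for its own G2/M at twice the signal. I will ignore shifts within the coefficient of variation, roughly 2–4%.

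Third, I must tell the necropsy team to keep unfixed tissue from every tumor, recurrence, and reachable metastasis. I will freeze some for DNA, mince the remainder in 0.1 M citric acid with 0.5% Tween-20, filter through 50 µm mesh, and stain with DAPI.

Fourth, I will exclude mouse stroma, which peaks below human lymphocytes, and set each population's fraction of human tumor nuclei beside its fraction in the inoculum.

Fifth, I will check a second marker, since ploidy can drift. Finding an amplification unique to the parental-like cells would favor their outgrowth over chromosome loss by the selected cells.

I will label each lesion according to what I recover. If the selected cells dwindle, I will know only that they lost in this mixture and host. To see whether they grow alone, I would purify them, retest cisplatin tolerance, and inject them separately.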